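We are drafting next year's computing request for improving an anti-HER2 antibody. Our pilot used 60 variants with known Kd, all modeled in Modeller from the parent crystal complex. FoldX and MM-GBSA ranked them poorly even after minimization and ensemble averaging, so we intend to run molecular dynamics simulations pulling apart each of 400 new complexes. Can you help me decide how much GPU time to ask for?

Your case for simulation rests on a pilot that used only Modeller structures. It cannot distinguish weak scores from unsuitable models, because a builder's systematic errors can persist through minimization and averaging. On Rosetta structures, a cheap score may reach up to twice the correlation and match or beat pulling simulations. That gain is not known to be general, so measure it before budgeting.

Withhold some pilot variants for confirmation. For all 60 and the parent, obtain about 20 models from each builder, with template and minimization matched. Apply both scores with their own preparation steps, average by variant, and correlate with ΔG = RT ln Kd. Add models if the correlation is still improving. Bootstrap over variants to compare the four pairings, then check the favorite on the withheld group.

If it holds up, request mainly CPU time for about 8,000 models, scaled from your pilot timings, and plan a generous experimental screen. If both builders disappoint, test and time the simulations on measured variants before committing to all 400.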